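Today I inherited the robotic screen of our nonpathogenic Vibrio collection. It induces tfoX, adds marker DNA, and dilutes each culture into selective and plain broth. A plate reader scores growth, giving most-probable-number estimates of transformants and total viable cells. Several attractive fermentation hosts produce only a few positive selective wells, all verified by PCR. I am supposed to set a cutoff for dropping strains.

Any cutoff now could discard good hosts that merely lack enough QstR, which DNA uptake requires alongside TfoX. Counting wells has the same blind spot as counting colonies. Ahead of any culling or nuclease knockouts, I'll load replicate blocks with empty vector, tfoX and an inducible tfoX-qstR operon, all receiving equal donor. Then I'll rerank by the log of the selective estimate divided by the total estimate. Barely positive strains might jump a hundredfold, whereas strong or wholly negative ones may not budge. Precedent is sparse, so each isolate needs its own comparison.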